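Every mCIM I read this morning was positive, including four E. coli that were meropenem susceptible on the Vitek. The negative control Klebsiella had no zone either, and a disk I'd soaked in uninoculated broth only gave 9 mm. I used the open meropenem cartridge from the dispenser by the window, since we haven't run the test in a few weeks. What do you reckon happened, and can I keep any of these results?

The meropenem disks have almost certainly lost potency, probably from weeks of warmth and humidity by the window. Your uninoculated broth gives it away: with no bacteria to destroy the drug, that disk should have given at least 19 mm.

You can't keep any of the results, even for isolates you expected to be positive, because the negative control failed. Record the run as invalid and correct anything already reported, including to infection control. The Vitek results are unaffected.

For the repeat:

- Take an unopened, in-date cartridge from cold storage and let it reach room temperature before opening, to avoid condensation.
- Retest from overnight cultures, using a 1 µL loopful in 2 mL TSB for 4 hours at 35°C, and read the indicator plates at 18 to 24 hours.
- Include K. pneumoniae BAA-1705 and BAA-1706, plus another broth-only disk.
- Put old and new disks directly on E. coli ATCC 25922. Good disks give 28 to 35 mm, so a small zone with only the old one confirms the cause.

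If the new disks also fail, try another lot and a fresh indicator culture. If they fail only after soaking, replace the broth.

Then discard the old cartridge and check the others in that dispenser, especially imipenem and clavulanate combinations, along with any results that relied on them. Keep opened cartridges refrigerated with desiccant.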